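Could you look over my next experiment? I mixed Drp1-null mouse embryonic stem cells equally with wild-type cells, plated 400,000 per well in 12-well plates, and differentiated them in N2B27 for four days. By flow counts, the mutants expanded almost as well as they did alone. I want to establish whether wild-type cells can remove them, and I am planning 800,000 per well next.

Defective cells in this system survive through an ATF4 stress response, and neighbours need extracellular L-proline to shut it down. Scarcity therefore favours your mutants. Your wells may already be exhausting proline, so doubling the cells would probably protect them further.

1. Drop to 40,000 of each genotype per well, with 80,000 in monocultures. Run half and double those numbers alongside your original condition. Not every lab sees the same density trend, so check it with your lines.
2. Feed daily with a constant volume containing about 0.2 mM proline. Adding another 0.5 mM causes apoptosis even without competition.
3. Count on days three and four. Express mutant growth as final over seeded cells, and calculate elimination as 1 − (mixed growth / growth alone). Keep the density with the most elimination and healthy monocultures.
4. At that density, withdraw proline from day one for 48 hours. Mutant ATF4 and survival should recover.

To learn whether depletion affected your first attempt, measure proline in the dense wells' spent medium and test whether replacing it brings elimination back.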